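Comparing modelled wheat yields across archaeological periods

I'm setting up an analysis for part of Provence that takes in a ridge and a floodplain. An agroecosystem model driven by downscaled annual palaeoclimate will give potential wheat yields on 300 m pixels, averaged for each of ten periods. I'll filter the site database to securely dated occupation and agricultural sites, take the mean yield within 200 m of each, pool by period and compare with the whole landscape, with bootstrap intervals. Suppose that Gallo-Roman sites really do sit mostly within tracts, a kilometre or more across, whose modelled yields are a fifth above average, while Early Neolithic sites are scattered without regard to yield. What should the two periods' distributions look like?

Let's follow a yield value from the model to the plot. It begins as one year's potential harvest in a 9 hectare pixel. Averaging over a period removes good and bad years but keeps persistent spatial differences. We then draw a 200 m circle, about 13 hectares, which samples the site's pixel and a few neighbours. Finally we pool those means, losing location but keeping the kinds of land on which sites sit.

The circle leaves out much of the land people could have farmed, so could its size determine our answer? It would if yields changed sharply just beyond it, as for a village on a poor spur above rich fields. Here, though, the favourable tracts are at least a kilometre wide and the circle is only 400 m across. Sites well inside retain the full advantage, while those near an edge lose part of it. Halving or doubling the radius would leave most of that signal. Sites placed without regard to yield will sample the landscape mean on average at any such radius.

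At the last step we compare circle means with individual landscape pixels. Averaging trims the extremes, which could make indifferent settlement look selective. However, neighbouring climate-driven pixels are usually similar, and we are averaging very few, so the narrowing should be slight and cannot generate a 20% rise in the mean.

Against each period's own landscape, we should see the Gallo-Roman distribution shifted upwards, with its main peak near 1.2 times the landscape mean and a lower tail from sites at the edges or outside the tracts. Its mean advantage will probably be a little under 20%. The Early Neolithic distribution should roughly reproduce the landscape's, including any skew or separate ridge and floodplain peaks, with a mean ratio near one and a bootstrap interval that will usually include one.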